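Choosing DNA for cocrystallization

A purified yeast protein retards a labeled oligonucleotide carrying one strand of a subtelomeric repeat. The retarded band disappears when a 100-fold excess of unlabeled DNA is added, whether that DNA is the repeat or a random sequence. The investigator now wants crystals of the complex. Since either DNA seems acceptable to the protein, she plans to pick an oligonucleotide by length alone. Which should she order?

She needs affinities before she can choose, because the protein may still be strongly selective. At 100-fold excess, even DNA that binds ten times more weakly can remove about nine tenths of a band. Moreover, the best ligand may be the complementary strand, which she never tested.

She should prepare each repeat strand separately, the duplex, and scrambled controls of matching length and composition. She should then titrate protein against each, for example by surface plasmon resonance, and compare apparent dissociation constants. The lowest identifies her candidate for crystallization. Only similar values would justify treating these DNAs as interchangeable.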